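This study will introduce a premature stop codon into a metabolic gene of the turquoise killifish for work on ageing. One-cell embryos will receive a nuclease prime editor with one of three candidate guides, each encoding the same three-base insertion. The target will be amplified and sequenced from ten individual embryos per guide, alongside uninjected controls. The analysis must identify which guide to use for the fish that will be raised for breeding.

**Candidates.** We will compare a plain springRNA, an abasic-spacer springRNA, and a pegRNA carrying a 13 nt homology arm. The pegRNA is our provisional choice. In zebrafish, an arm increases exact insertion severalfold, probably because annealing defines a junction that end joining would often damage.

**Primary outcome.** Reads will be classified as exact, imprecise insertion, indel only or unedited. For each embryo, yield will equal exact reads divided by the sum of all four classes. We will plot every embryo and select on mean yield.

**Secondary outcomes.** Scaffold incorporation and precision, defined as exact reads over edited reads, will be descriptive only. A spacer can improve both without adding any usable alleles. Scaffold-containing reads will never be counted as recoverable successes, because the spacer's yield benefit in human cell culture is not evident in zebrafish embryos.

**Limitations.** These expectations come from a handful of zebrafish loci, and killifish may differ. Groups of ten could also miss a modest spacer effect. Germline transmission will be determined separately by sequencing offspring.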